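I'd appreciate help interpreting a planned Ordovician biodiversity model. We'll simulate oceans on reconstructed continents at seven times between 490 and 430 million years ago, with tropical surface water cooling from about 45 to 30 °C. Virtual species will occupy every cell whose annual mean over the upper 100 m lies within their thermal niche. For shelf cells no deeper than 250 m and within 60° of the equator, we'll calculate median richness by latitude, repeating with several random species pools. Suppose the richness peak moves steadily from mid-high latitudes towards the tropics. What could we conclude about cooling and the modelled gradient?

You could conclude that, within your model, cooling moves peak richness towards the tropics and produces a more modern-looking gradient. At 45 °C, tropical water exceeds most of your species' thermal limits, so more niches overlap at higher latitudes. As it cools towards 30 °C, the temperatures suiting the most species shift equatorward.

Could uncertain shelf positions create that trend? They could if you summed species over shelf area or made colonisation depend on connections between shelves. Here, each cell's richness depends only on its temperature, and you take a median, so adding shelf at a latitude does not itself raise richness. Geography affects local temperatures and which bands are sampled, but differences of typically a few degrees along a latitude are unlikely to mimic a steady shift across seven time slices spanning 15 °C of cooling.

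Agreement among species pools would show that the shift is independent of any one random draw. Given your assumed niches, cooling is sufficient to explain the modelled migration of the peak.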